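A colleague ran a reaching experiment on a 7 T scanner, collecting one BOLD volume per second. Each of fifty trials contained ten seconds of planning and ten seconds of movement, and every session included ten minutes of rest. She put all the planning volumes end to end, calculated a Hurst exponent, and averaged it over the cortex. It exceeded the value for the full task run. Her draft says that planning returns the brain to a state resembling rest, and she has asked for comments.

Replace the full-run baseline with data that have been cut and joined like the planning series. Stitching short, phase-locked stretches of BOLD usually raises the exponent, potentially by a few tenths, and leaves it near that of segmented rest. The draft's result could therefore appear even if planning had no special effect. I suggest the following reanalysis.

1. In every region, take ten volumes from each planning onset and join them chronologically, giving 500 points. Repeat for movement.
2. Split rest into ten-volume pieces, shuffle their order, and join fifty.
3. Run detrended fluctuation analysis on each series. Demean it, form its cumulative sum, and subtract a fitted quadratic within windows of s points. F(s) is the root mean square of what remains.
4. Average F(s) over sessions, keeping regions and conditions separate. Obtain H from log F(s) = H log s + c, using one range of small windows where every condition plots straight.
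5. Compare planning, movement and segmented rest region by region. This is essential, because nearly identical cortical averages can cover large local differences between phases.
6. Scramble individual time points and confirm that H falls to about 0.5. Scrambling whole pieces may leave it high. Check also that the spectral exponent is roughly 2H − 1, allowing that nonstationarity can disturb this relation.

The reason for the rise is unsettled, and two further controls are reasonable though unvalidated. Refitting the uncut run over the same small windows shows how much the fitting range contributes. Cutting rest on the actual trial schedule preserves the order and gaps that shuffling loses. She should also measure the rise itself, which may be absent with this timing or in strongly engaged motor cortex.

The revised draft should describe relative differences in short-scale structure. Ten-second pieces cannot demonstrate long-range memory within planning, and they may carry signal from neighbouring events.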